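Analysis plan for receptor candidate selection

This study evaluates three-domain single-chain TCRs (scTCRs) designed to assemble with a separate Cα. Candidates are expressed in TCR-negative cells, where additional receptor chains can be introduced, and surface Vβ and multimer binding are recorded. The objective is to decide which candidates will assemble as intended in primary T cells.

Rejection will depend on mispairing that persists against full-length, nonparental β and supplied Cα, because almost any α lacking another partner rescues an scTCR. Each candidate will receive a CDR3α mutation that abolishes multimer binding while preserving expression. Binding restored by intact parental α will be scored as Vα replacement, with and without each competitor, taking mutant plus Cα as background. We will favor little restoration and strong unmutated binding under competition. Because evidence is limited and no cutoff exists, differences will be judged against replicate variation and confirmed in primary T cells.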